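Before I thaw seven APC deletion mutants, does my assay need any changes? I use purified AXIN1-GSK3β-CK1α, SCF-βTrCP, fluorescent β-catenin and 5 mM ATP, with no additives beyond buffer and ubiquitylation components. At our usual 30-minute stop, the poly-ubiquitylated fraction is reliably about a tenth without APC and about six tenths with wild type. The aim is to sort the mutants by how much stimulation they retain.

Go ahead with your current conditions. Partial GSK3 inhibition is useful when AXIN1 and its kinases convert so much substrate alone that APC has little left to add. Your APC-free reaction converts only a tenth, giving you a sixfold range with substrate to spare, so an inhibitor is unnecessary. Run the seven mutants beside both references in three independent experiments. For each, subtract the no-APC fraction and divide by the difference between wild type and no APC. Group mutants together when their scores overlap.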